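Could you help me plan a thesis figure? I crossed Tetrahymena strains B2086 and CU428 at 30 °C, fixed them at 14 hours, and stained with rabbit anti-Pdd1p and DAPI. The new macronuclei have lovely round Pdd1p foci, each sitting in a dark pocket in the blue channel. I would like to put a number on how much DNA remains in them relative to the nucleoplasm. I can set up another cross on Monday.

Use Monday's cross to add an anti-DNA antibody, because those pockets probably hold concentrated DNA. Pdd1p bodies label intensely with such an antibody despite their weak DAPI signal, and fluorescence in situ hybridization (FISH) places germline-limited DNA inside them. Measuring DAPI alone could give you the opposite of the right conclusion. The cause is unexplained, so don't blame AT preference or trust propidium iodide without validating it against the antibody.

1. Collect at 12, 13 and 14 hours, and pick cells with distinct foci. Most bodies are gone by 15–18 hours.
2. Pair your rabbit antibody with a mouse antibody that recognizes double-stranded DNA regardless of sequence. Make that your main DNA readout, with DAPI for comparison.
3. Vary its dilution and the permeabilization until body-to-nucleoplasm contrast holds steady. If only the edges label, suspect incomplete penetration.
4. Prepare three control slides. DNase should erase the signal, RNase should leave it, and omitting the mouse primary should leave that channel dark despite bright Pdd1p staining.
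5. Draw the bodies on single confocal planes using only Pdd1p. If DAPI defines your nuclear outline, fill its holes, or you may discard the very pockets you want.
6. Using the same regions for both DNA labels, compute R = (body mean − background) / (nucleoplasm mean − background). Plot both, expecting the antibody to exceed 1 and DAPI to fall below it.
7. On a companion slide, do FISH for a repeated eliminated element, followed by Pdd1p immunostaining. This locates that DNA, but cannot tell you the total amount or whether it has been excised.

Label your axis "relative staining." This interpretation rests on qualitative imaging, and the plan is suggested practice. Accessibility and DNA conformation affect the antibody too, and there is no established factor for correcting your existing DAPI images.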